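Grafting cells into jellyfish embryos is intended to test whether a gene silenced in the graft orients neighbouring cells. However, a graft that sits badly can redirect them regardless of the gene, probably by straining tissue or changing adhesion.

Similarly, spots of α-synuclein in lipid-deficient yeast suggest something peculiar to that membrane-binding protein, yet an inert protein tethered to membranes forms them too. In each case, just putting something there can produce the result.

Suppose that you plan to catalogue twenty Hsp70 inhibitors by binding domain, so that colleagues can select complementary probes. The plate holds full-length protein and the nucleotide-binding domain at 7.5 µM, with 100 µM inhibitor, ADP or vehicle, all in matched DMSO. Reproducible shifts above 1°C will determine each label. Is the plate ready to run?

The inhibitor is your graft or α-synuclein, but no well represents a control graft or tethered bystander. Indiscriminate binding, probably to hydrophobic surfaces, could fill the catalogue with false sites.

The plate needs amending, because detergent can also give a 1–2°C shift that disappears with a domain. This is not seen consistently across laboratories, so test it locally.

1. Add wells with 100 µM CHAPS for every construct, matching buffer and DMSO.
2. Record the size and sign of its shifts, since detergents can raise or lower melting temperature.
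3. Flag inhibitors that share its pattern. They may still inhibit, but their melts establish no site.
4. Test each candidate by surface plasmon resonance, in twofold dilutions from about 200 µM where soluble, alongside a known ligand.
5. Enter a domain only when binding saturates with plausible stoichiometry and the constructs agree.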